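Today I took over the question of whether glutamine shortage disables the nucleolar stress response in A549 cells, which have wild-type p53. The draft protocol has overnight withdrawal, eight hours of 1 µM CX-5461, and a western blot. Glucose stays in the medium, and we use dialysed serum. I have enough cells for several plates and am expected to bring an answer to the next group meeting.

What would an unchanged p53 band tell me? Very little, unless I knew that pre-rRNA had dropped. A dose of 1 µM can work in complete medium yet move neither readout once glutamine is gone. I couldn't blame a halt in uL5 and uL18 synthesis either, because these MDM2-binding proteins are still translated.

So my first task is finding a dose that works in the deprived medium. Around 10 µM can recover both effects in colorectal cultures, but with lung cells and dialysed serum that is just a first guess.

I'll set up 0, 1, 3, 6 and 10 µM, with and without 4 mM glutamine, and split each harvest between the blot and RT-qPCR for the 5′ external transcribed spacer. Each medium gets its own vehicle baseline. An MDM2 inhibitor will show whether p53 can accumulate at all.

I want the least drug that sends pre-rRNA down and p53 up. Two flat readouts point to dosing, whereas a pre-rRNA fall alone points downstream. If high doses work, I'll follow with γH2AX staining and uL5/uL18 knockdown, because topoisomerase II effects could also raise p53.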